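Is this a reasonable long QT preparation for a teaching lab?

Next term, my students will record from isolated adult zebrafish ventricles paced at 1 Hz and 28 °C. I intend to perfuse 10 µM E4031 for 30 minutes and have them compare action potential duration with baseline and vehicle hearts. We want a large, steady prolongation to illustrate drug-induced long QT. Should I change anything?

Your plan is sound. E4031 blocks IKr and produces a large, stable prolongation in adult zebrafish hearts, which is just what your class needs.

The case where a familiar blocker misleads in this preparation involves JNJ303. At 10 µM it lengthens the action potential while having little effect on expressed zebrafish Kv7.1/KCNE1, so its effect cannot be taken as evidence of IKs. You are using E4031 to produce a long QT phenotype, and nothing in your exercise depends on identifying IKs. You need no additional blockers or channel expression work.

Have the students let each heart settle, record a baseline, and record again after the 30 minutes. They should measure duration at 80% repolarization (APD80), averaging several consecutive beats. Percentage prolongation is 100 × (treated APD80 − baseline APD80) / baseline APD80. Keep temperature and pacing constant, since both affect duration, and make sure each stimulus still triggers a beat. Record the vehicle hearts on the same schedule to account for drift.

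Run the practical with E4031 as planned and present it as a model of drug-induced long QT.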